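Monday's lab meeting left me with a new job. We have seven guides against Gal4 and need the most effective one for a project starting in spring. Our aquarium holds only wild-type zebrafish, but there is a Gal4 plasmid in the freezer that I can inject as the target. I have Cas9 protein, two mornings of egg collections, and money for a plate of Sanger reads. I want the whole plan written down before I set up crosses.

Which Gal4 molecules will my PCR actually see? In a whole-embryo lysate it will see all of them, including cytoplasmic plasmid that probably never undergoes cutting and repair. That background could flatten seven different guides into seven apparent failures. It lies inside the cells, beyond the reach of washing, so separating out the nuclei is the part I cannot skip.

I'll inject 10 pg of plasmid into the cytoplasm at the one-cell stage. Cas9 ribonucleoprotein goes into the yolk afterward, so nothing gets cut in the needle. I'll use about 3 fmol, two times what I'd use for a fish gene.

Harvest is at 24 hours, with tubes on ice and the centrifuge at 4°C. For each guide, I'll dechorionate 20 embryos and wash them three times with 1 mL of 20 mM HEPES (pH 7.6), 100 mM glycine, 125 mM NaCl and 5 mM MgCl₂. I'll micropestle them in 20 µL of the same mix, spin at 10,000 × g for 8 minutes, and store the supernatant.

Next I'll loosen the pellet into 200 µL of buffer, pipette 200 µL of 1 M sucrose in PBS beneath it, and give it 8 minutes at 5,000 × g. The pellet then goes through a second, identical cushion.

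For lysis, I'll top the nuclei up to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. They need 2–3 hours at 55°C with occasional flicking, then 10 minutes at 95°C. Each 30 µL PCR gets 3 µL, with backbone primers spanning about 600 bp. I'll read the traces in TIDE against a no-guide sample.

There isn't much evidence behind this, and the size of the dilution is unknown. I'll therefore clone a fish target that we edit reliably and read both versions from the same nuclei, expecting the plasmid to lag somewhat. The stored supernatant will tell me whether I enriched edited copies. My result will be a relative ranking, repeated at a lower dose if all seven saturate.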